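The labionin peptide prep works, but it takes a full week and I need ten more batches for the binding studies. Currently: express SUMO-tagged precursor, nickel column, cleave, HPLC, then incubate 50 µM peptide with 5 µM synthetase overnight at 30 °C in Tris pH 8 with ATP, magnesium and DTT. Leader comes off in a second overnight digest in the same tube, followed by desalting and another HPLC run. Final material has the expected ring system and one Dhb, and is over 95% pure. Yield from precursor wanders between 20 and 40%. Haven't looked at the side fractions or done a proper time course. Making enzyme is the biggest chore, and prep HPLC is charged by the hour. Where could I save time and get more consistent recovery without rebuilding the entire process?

I'd drop the first HPLC run, shorten the incubations and try replacing the DTT, after using one batch to find where the material goes.

1. Run an LC-MS time course at 1, 2, 4, 8 and 16 hours with 1, 2.5 and 5 µM synthetase. Choose the least enzyme that finishes reliably, and time the leader digest too.
2. Inspect side fractions, pellets and desalting flow-through. Phosphorylated or partly dehydrated peptide calls for fresher enzyme or more ATP, and uncut material needs more protease. Precipitated product may dissolve in aqueous acetonitrile.
3. Look for DTT adducts at +154 Da. Two nights at pH 8 give DTT time to attack Dha intermediates or Dhb. Dhb is normally sluggish, but labionin can activate an adjacent Dhb within its ring, so you may be losing finished product. Yours may not be activated, so compare recovery with 0.5 mM TCEP in place of DTT through both steps.
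4. Replace the first HPLC with reverse nickel and desalting, checking conversion against your current precursor. Also try modifying the intact SUMO fusion, since leader removal could then make SUMO cleavage unnecessary.
5. Acidify and spin the final digest, confirm the product stays soluble, and load it directly if the volume allows. Keep this HPLC run, but narrow the gradient.
6. Make one large enzyme lot and freeze single-use aliquots in 10% glycerol at −80 °C, testing one after thawing.

Once the pilot matches your current product by retention time and MS/MS, combine the ten batches into two or three larger runs at the same concentrations.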